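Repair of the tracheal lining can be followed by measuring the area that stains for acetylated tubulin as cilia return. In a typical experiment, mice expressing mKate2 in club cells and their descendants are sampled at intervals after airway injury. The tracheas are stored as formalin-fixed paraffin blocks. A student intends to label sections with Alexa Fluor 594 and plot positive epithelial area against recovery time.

Expect the reporter cells to be visible too. Even after fixation, embedding and dewaxing, mKate2 can fluoresce unaided by antibodies or retrieval. It shares the Texas Red channel with Alexa Fluor 594, so thresholding would add whole cell bodies to the ciliary area.

This interference is inferred from spectra and should be checked. Image rehydrated sections carrying DAPI alone from reporter-positive and reporter-negative mice, with injury, processing and settings matched. Label the cilia with Alexa Fluor 647 instead, after establishing that the reporter alone produces virtually no area in that channel.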